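A hasty reader of a frog egg extract assay might decide that much of a protein is inherently resistant to degradation. Yet the cell lysate used to make that protein can also phosphorylate it, giving it a head start towards a protected form. The degradable fraction then reads low.

Crystallographers meet something similar when they use a kinase to phosphorylate a peptide tethered to its binding protein. The tether can occupy the binding groove instead, probably because it too has gained a phosphate. In both cases, preparation makes a form that nobody requested.

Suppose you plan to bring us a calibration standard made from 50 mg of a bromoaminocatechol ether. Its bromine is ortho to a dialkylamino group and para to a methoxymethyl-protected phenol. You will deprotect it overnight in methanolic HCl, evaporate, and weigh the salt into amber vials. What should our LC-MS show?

Your acid, like the lysate and the kinase, is trusted with one job while another reactive site is within reach. Here that site is the carbon bearing bromine. Expect the desired phenol, but potentially also its debrominated and chlorinated relatives, in proportions we cannot predict. Weighing them all as standard would weaken your calibration signal and inflate the concentrations calculated for unknowns.

HCl can both strip and replace bromine on this ring, probably because bromination is reversible. We therefore advise matching the acid to the halogen. Dissolve the substrate in dry methanol at −60 °C and slowly add about 4 equivalents of acetyl bromide to generate HBr. Stir cold for 30 minutes, then for about 12 hours at room temperature, and evaporate to the hydrobromide. Ask us to check 78 and 44 mass units below the bromine-79 product ion, and obtain a halide analysis before weighing out standards.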